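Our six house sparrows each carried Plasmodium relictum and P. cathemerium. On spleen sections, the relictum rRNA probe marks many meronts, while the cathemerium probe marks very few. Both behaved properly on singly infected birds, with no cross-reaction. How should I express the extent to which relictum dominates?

Sparse labelling could reflect missed parasites, even with those controls. Stain an adjacent section from every spleen with a genus-wide probe, then compare its meront density, G, with the summed species densities, R + C, in matching areas. Use R/(R + C) only if the totals agree within the variation between repeated genus sections. Report any shortfall as unassigned, without apportioning it. Assuming just two species, equally detected by the genus probe, relictum's share lies between R/G and 1 − C/G. Claim dominance only if R/G clearly exceeds half. Until then, report detection alone.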